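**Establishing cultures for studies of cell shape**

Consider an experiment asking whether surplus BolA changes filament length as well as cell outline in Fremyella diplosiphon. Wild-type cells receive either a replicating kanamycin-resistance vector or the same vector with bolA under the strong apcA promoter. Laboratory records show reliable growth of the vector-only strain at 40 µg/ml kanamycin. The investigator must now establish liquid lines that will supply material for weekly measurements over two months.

Most people would first try 40 µg/ml, then halve it if the cells died. Yet even a fivefold cut may lose every culture, because the sustainable dose can be roughly a tenth of the control's. Stronger selection is believed to increase plasmid copy number until BolA becomes lethal, although this has not been measured.

Begin instead at 3.5 µg/ml, the probable upper limit, and hold a reserve near 2. Include low-dose plates when recovering transformants. Since these figures rest on limited culture experience, check them with twofold steps from 40 to 1.25 µg/ml, testing plasmid-free cells in parallel.

Judge each concentration only after several subcultures, as initial growth can exaggerate tolerance about fourfold. At every passage, centrifuge a sample. Released phycobiliproteins turn the supernatant blue or pink and disqualify that dose.

Adopt a concentration that preserves both the cells and the plasmid. Where it fails to kill plasmid-free cells, work with early passages and verify the plasmid regularly. Finally, grow the control at the same concentration and demonstrate overexpression by immunoblot, since carrying the plasmid does not guarantee extra protein.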